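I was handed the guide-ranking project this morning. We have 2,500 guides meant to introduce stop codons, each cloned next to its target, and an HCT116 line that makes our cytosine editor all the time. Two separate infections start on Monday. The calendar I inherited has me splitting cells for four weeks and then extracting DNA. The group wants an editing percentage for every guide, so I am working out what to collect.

An edited fraction depends on which cells multiply, even when every edit is permanent. If our editor slows growth, week four could give me less editing and mismatched replicates, however many cells I carry.

So I'll aim for days 10, 14 and 17, adding 3, 6, 21 and 27 because that timing has little support beyond one line. I'll look for consecutive days near the peak where infections and adjacent harvests agree, and drop later ones if they deteriorate. Then, per infection, I'll divide those days' summed edited reads by their summed totals.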